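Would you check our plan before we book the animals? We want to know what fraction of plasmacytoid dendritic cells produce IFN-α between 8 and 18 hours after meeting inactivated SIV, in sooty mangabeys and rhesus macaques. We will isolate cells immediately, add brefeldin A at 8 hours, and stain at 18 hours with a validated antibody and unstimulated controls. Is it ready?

Your schedule resembles one that causes trouble, because it lets the start of a response pass unrecorded. That misleads when the vanished portion belongs in the quantity being estimated. Mangabey IFN-α induction is strong by 2 hours and subsides earlier than in macaques, so anyone counting all responders should block secretion at about 2 hours.

You, though, are asking about hours 8 to 18. Early cytokine will indeed escape, but it falls outside your question. A cell that has already finished ought to score negative, and an earlier block would wrongly include it.

Go ahead as planned. Add brefeldin A at 10 µg/mL at 8 hours, harvest at 18, and report the percentage producing IFN-α during that window.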